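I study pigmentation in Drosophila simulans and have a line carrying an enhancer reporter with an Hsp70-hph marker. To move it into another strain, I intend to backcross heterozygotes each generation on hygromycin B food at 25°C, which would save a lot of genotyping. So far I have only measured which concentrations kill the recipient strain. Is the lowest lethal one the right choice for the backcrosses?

That concentration may kill your carriers too. In D. melanogaster, uninduced Hsp70 can support G418 or puromycin selection yet supply too little hygromycin resistance. Easing the dose risks keeping flies without the reporter, so plan on inducing the marker.

Start vials with three pairs each. After 24 hours, stand them three-quarters deep in 37°C water for 30 minutes, then return them to 25°C. Repeat on days 3, 5 and 7, remove the parents, and count offspring through day 21.

The hygromycin evidence rests on a single melanogaster insertion, so test both the need for heat and your species' tolerance of it. Run the backcross and the recipient strain across several doses and vehicle, with and without shocks, at four vials per condition. Use heterozygous carriers, since homozygotes may be better protected.

Divide adults on drug by adults on vehicle given the same heat treatment. Adopt the lowest dose at which the recipient strain dies completely and the backcross yields about half, with all survivors positive by PCR. Omit the shocks only if unheated vials do equally well.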